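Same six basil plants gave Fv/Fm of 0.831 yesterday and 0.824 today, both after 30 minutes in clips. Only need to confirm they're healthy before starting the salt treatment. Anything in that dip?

No, a dip of 0.007 is within ordinary day-to-day variation, and both readings sit comfortably in the healthy range of about 0.80–0.84. A slightly different clip position, leaf temperature or amount of light earlier in the day can easily move it that much. Provided the plants look well and the average isn't hiding one below about 0.79, go ahead with the salt treatment.

Use each plant's mean over the two days as its baseline. From here on, keep the 30 minutes in clips, the instrument settings and the time of day the same, and tag a fully expanded leaf so that you can return to it. Measure unsalted controls alongside, which will take care of small daily shifts like this one.

Fv/Fm often stays high during early salt stress, so record growth and either ΦPSII or stomatal conductance too, starting before the first dose. They usually respond sooner.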